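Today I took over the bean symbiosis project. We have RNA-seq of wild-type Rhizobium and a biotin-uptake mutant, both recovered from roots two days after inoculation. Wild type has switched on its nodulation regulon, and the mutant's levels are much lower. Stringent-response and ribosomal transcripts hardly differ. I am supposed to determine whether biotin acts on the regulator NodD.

RNA-seq reports relative abundance, so cells that have stopped inducing genes can still show ordinary ribosomal and stringent-response profiles. NodD must therefore wait.

I need an unrelated inducible reporter that works in both strains in culture. On roots, I will trigger it shortly after inoculation and, separately, on day two, alongside vehicle controls and viable counts. My readout is positive cells over all independently labeled cells. Losing an early response in viable mutants alone would indicate quiescence, while keeping it would leave NodD worth pursuing. With evidence from only one species in macrophages, I won't presume either.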